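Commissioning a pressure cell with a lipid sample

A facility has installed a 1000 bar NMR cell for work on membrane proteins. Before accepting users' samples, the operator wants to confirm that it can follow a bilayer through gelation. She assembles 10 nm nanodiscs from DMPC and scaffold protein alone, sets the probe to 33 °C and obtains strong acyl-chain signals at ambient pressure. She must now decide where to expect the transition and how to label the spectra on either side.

The choice of phase diagram depends on what the bilayer contains. When a small protein spans a disc of this size, much of the lipid lies close to it, and simulations indicate that the first two shells stay disordered. Gelation can then require roughly 600 bar more, comparable to a 10 °C drop in melting temperature. Here the only protein is the scaffold around the rim, whose influence is already included in empty-disc values. Those values apply directly.

The midpoint is estimated as P ≈ s(T − Tm). With a slope of 60 bar/°C and an ambient melting temperature of 25 °C, it lies near 480 bar, almost at the center of the cell's range.

The operator therefore keeps the probe at 33 °C, raises the pressure in 100 bar increments and acquires a proton spectrum after 15 minutes at each. She locates the sigmoidal fall in chain intensity, labeling spectra well below it fluid and those well above it gel. Repeating the ramp at 35 °C should move the inflection upward by about 120 bar.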